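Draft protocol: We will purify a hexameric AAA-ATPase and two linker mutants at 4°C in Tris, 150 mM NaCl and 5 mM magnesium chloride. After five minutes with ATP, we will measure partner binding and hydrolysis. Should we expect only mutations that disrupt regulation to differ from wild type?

Comments: One recipe is serving proteins whose needs may differ, so the results may reflect their fit to it. Soil bacteria compared on one carbon source likewise look poor at making iron-binding compounds if they prefer another.

Here the recipe omits nucleotide, so a capable mutant could seem inactive, or an abnormal one normal. Evidence from one such enzyme shows that purification nucleotide can govern the phenotype, and that brief ATP treatment doesn't override it. Revise as follows.

1. Halve every cell harvest, including wild type, before lysis.
2. Purify one half as drafted and the other with 1 mM ADP in all buffers.
3. Quantify by Bradford and equalise ADP across assays.
4. Compare mutants with similarly purified wild type, and report both conditions.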